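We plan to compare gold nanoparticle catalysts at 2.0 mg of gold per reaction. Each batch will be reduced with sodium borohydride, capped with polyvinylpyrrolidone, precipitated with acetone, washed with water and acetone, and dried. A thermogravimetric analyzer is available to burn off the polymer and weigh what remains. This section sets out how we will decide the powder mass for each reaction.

A residue weight includes everything that survives heating, whether metal or salt. In silver nanoparticles prepared this way, sodium borate from the reductant outlasts repeated washes and can form roughly a quarter of the crystalline mass. Whether gold powders retain it is unsettled. If ours do, counting the residue as gold would leave the reactions short of catalyst, because borate does not burn away.

Each batch will therefore go through these steps.

1. We will report the residue only as an upper bound on gold.
2. We will record an X-ray diffraction pattern over 4–90° 2θ with Cu Kα radiation, and compare peaks below gold's first, near 38°, with the sodium borates tincalconite and borax.
3. If either appears, we will try washing with water alone, then rescan and look for particle loss or aggregation.
4. Since diffraction misses polymer and noncrystalline salt, we will digest a weighed portion of every final powder in aqua regia and measure gold by plasma emission spectroscopy.

Each reaction will receive a powder mass of 2.0 mg divided by the measured gold fraction.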